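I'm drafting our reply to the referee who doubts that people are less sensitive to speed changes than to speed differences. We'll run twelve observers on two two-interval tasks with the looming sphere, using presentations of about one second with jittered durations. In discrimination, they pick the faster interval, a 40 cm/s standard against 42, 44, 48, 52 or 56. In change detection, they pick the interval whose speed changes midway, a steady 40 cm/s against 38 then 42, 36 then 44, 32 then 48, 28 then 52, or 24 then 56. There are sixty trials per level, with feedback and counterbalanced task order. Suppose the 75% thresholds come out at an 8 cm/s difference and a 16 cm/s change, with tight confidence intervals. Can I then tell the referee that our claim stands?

Let's look at what an observer has to work with at each threshold. In discrimination, it is 48 against 40 cm/s for a second. In change detection, it is 32 against 40 for half a second, then 48 against 40 for the other half. In both tasks, the target differs from the standard by 8 cm/s at every moment. We call one of them 16 only because we measure from one half to the other.

Could an observer with no special difficulty seeing changes give us that result? Suppose they average independent noise over time. Each half-second estimate is then √2 times noisier than a full-second estimate, and subtracting the halves costs another √2. Their change threshold is twice their discrimination threshold, exactly our result. Real observers may integrate over less than a second, which would predict a smaller ratio, but we haven't measured that.

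They might also ignore the change and pick the interval that ends faster. That is 48 against 40 again, so if a brief look is enough, this strategy also gives about 16. We could argue that such a shortcut only flatters change sensitivity, but that wouldn't dispose of the averaging explanation.

The other worries matter less. Counterbalancing and feedback address practice and misunderstanding, jitter weakens distance as a cue, and both thresholds lie inside the tested ranges. Tight intervals make the factor of two believable without telling us its cause.

So no, we can report a doubled threshold in these units, but I'm confident it wouldn't establish a specific insensitivity to change, even though the claim may be true. Before replying, we should add a discrimination condition using the same half-second segments, separated by a brief gap, with observers choosing which of two pairs differs. If thresholds are clearly higher when the segments join into one continuous motion, we have an answer for the referee.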